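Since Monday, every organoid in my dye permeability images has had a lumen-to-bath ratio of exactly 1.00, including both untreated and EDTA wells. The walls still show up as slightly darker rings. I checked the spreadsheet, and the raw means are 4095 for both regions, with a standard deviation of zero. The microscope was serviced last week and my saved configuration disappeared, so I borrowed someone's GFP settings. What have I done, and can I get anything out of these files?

You've saturated the detector. A 12-bit image tops out at 4095, so every pixel in both regions hit the ceiling, which forces the ratio to 1.00. The borrowed settings were probably designed for a much dimmer GFP sample.

Unfortunately, those ratios can't be recovered, and adjusting contrast won't help. Do check the original microscope files in case the clipping happened during export, but if they also read 4095, the intensity information is gone. The dark rings may still give you counts, approximate sizes and gross morphology. They can't tell you whether the barrier was intact, so exclude all affected images from the permeability analysis.

The quickest way back is to open a good image from before the service. Its metadata should contain your settings, and many systems can reload them with a Reuse or Apply Settings command. The facility manager may also have a backup. Treat these as a starting point, because servicing can change illumination power. If you're using Lucifer yellow, check the wavelengths too, since it excites near 430 nm and emits near 535 nm. GFP wavelengths are fine for FITC-dextran.

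Before the next run, set up one untreated and one EDTA well with your usual dye concentration and turn on the saturation indicator. Lower the illumination, exposure or gain until the brightest regions read about 2500 to 3000. On a confocal, set the pinhole near 1 Airy unit so bath fluorescence doesn't spill into the lumen, and check that a dye-free well reads just above zero. Keep those settings for every well, and save a copy off the microscope computer.

After background subtraction, intact lumens should usually be well below the bath and EDTA lumens should approach it. With Lucifer yellow, some differentiated basal-out small intestinal cultures pump dye into healthy lumens, though others don't. If untreated lumens outshine the bath, check that EDTA dims them, and score dye retention instead.

If you still have this week's plates, they're useful for setting exposure, but repeat the timed measurements on fresh wells because dye will have kept entering.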